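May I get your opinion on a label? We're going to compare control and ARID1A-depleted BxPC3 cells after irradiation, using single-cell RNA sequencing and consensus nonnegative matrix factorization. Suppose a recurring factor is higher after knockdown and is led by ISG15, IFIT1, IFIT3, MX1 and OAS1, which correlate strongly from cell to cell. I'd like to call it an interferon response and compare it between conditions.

Factors like this arise when cells turn a set of commonly regulated genes up together, and the factorization summarizes them with one usage score. Naming becomes unsafe when a recurrent factor has no dominant pathway and weak coexpression, as happens with one biologically real factor in ARID1A-depleted pancreatic cancer cells.

Your genes are classic interferon targets and are strongly coexpressed, so this is a coherent program with its ordinary meaning. Label it an interferon response, summarize its usage per culture, and compare knockdown with control.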